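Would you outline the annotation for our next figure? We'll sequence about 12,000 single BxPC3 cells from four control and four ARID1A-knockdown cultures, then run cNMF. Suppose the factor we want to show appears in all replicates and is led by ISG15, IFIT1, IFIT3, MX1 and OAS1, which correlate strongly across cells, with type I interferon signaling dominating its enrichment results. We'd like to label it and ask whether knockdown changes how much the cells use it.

You can annotate this as an interferon response in the usual way. Naming becomes a problem in ARID1A-depleted pancreatic cancer cells when a recurrent factor has no dominant pathway and its genes are only weakly coexpressed. That kind of factor carries real signal without identifying cells in a common state. Your genes rise together and belong to one clear pathway, and coherent programs keep their ordinary meaning in these cultures.

1. Fit control and knockdown cells together, so that the factor has the same definition in both conditions.

2. Divide each cell's usages by their sum. The value for this factor is then its share of that cell's total usage.

3. Label the factor from its leading genes and enrichment result. "Type I interferon response" fits both. It is an activity program, so a cell can use it alongside others, such as a cell-cycle program.

4. Average its normalized usage within each culture. This gives four control values and four knockdown values. The culture is the unit of replication because that is what receives the treatment.

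5. Subtract the control mean from the knockdown mean, and use Welch's t test on the eight values to obtain a two-sided P value and a 95% confidence interval. A positive difference means that knockdown cells devote a larger share of their usage to the program.

6. Draw a heatmap of the top 20 genes, with cells ordered by usage and a bar marking their condition. Next to it, plot the eight culture means by condition.

Title the figure "Type I interferon response program," describe the high-usage cells as interferon-responding cells, and give the knockdown difference and its interval in the legend.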